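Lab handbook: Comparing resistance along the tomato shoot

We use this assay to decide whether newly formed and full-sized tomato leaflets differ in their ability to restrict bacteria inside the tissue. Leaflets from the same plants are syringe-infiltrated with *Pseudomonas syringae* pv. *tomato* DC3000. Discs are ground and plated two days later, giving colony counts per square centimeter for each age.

1. Infiltrate an existing coronatine-deficient mutant alongside DC3000. Wild type can grow equally in tissues of unequal resistance, probably because coronatine suppresses salicylic acid defenses.
2. Confirm matching day-zero counts, so later gaps reflect growth.
3. Calculate young minus mature mean log₁₀ CFU/cm² for each strain, and test the age × strain interaction. A positive gap confined to the mutant indicates mature-leaf resistance that wild type overcomes.
4. Pilot both strains before declaring resistance equal. This masking is known from Arabidopsis, labs report mixed results, and tomato needs its own check.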